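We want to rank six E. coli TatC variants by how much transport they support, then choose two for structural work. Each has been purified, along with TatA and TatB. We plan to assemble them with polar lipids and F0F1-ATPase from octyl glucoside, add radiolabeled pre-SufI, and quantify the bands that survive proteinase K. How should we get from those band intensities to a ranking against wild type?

Fuse the glycolipid MPIase into every preparation before ranking anything, and count protected precursor as transported. Both requirements follow from how a band arises.

To survive protease, a substrate must reach the membrane, be recognized by TatC, and cross into an energized, sealed vesicle. MPIase appears to provide the first contact. It is poorly recovered during reconstitution, probably because its glycan is hydrophilic, and neither commercial lipids nor extracts of active membranes supply enough. Your planned ranking would therefore divide one background value by another.

Obtain purified E. coli MPIase first. For each variant, sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Solubilize in 5% octyl glucoside for 15 minutes on ice. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C, then add 1 µM F0F1 and 100 µg of each Tat subunit. Mix cold for at least three hours, remove the beads, and pellet at 170,000 × g for one hour.

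Separately make donor liposomes with MPIase and dioleoylglycerol, which stabilizes the proton motive force and blocks spontaneous insertion. Fusion dilutes both, so:

Donor content = final target ÷ donor share of phospholipid.

A 5% target and a one-fifth share require 25% of each. Combine proteoliposomes and donors 4:1, freeze, thaw and sonicate three times, and extrude through 0.4 µm pores.

Incubate with precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, then precipitate with trichloroacetic acid.

Crossing need not bring signal cleavage, so activity is (protected precursor + protected mature protein) ÷ input, corrected for loading. Subtract the Tat-free background and normalize to wild type. Protection should collapse without F0F1, with protonophore, with detergent during digestion, and with a twin-lysine signal.

The evidence comes from one laboratory, so first check wild type against a dioleoylglycerol-only fusion.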